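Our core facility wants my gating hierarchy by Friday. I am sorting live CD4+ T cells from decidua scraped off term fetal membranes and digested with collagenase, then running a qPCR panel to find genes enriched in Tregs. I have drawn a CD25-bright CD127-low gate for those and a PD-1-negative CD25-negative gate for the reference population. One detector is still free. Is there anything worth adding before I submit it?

**Best answer:** Give that detector to CD26 and define Tregs as CD25-high CD26-low. Save the CD127 cutoff for blood, because in decidua it removes real Tregs.

Also widen your reference to CD25-low/intermediate cells, regardless of PD-1, stopping a little below the Treg gate. PD-1-high cells without FOXP3 are likely conventional effectors, and omitting them can make general activation transcripts appear Treg-enriched.

This hasn't held equally well in every lab. Stain fixed spare cells for FOXP3 and Helios, and compare how pure each Treg gate is and how many double-positive cells it misses.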